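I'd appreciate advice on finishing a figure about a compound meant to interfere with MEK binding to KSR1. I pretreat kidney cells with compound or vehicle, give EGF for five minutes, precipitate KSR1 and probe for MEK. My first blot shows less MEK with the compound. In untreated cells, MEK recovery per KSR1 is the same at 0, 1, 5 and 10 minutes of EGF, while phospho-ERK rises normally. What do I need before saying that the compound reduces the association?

Your comparison is suitable, and it mainly needs replication. Drug effects become harder to read when the stimulus itself strips a partner from its scaffold, as EGF can do to calmodulin on KSR1. An inhibitor may then preserve the complex simply by stopping its release. Your time course shows that MEK stays bound while the cells respond to EGF, so there is no such release to block in your window.

Keep the five-minute harvest and compare vehicle with compound in at least three independent experiments. Process each pair together with identical buffers and washes, and include a control antibody to measure background. Using unsaturated exposures, divide MEK by precipitated KSR1, then divide the compound value by its matched vehicle value. Plot every replicate and give a confidence interval.

Check viability and the input levels of both proteins, since losing MEK from the cells would also weaken the band. If those hold steady and the ratio is consistently below 1, you can say that the compound reduces the association under these conditions. Showing direct disruption would take a binding assay with purified proteins.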